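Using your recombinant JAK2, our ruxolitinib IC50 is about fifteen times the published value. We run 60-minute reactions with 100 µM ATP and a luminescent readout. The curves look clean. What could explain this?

The likeliest explanation is ATP competition. Ruxolitinib is ATP-competitive, so IC50 equals Ki multiplied by (1 + [ATP]/Km). Check the reference conditions, though: the often-quoted value of about 3 nM was reported at 1 mM ATP, so if that is your comparison, start with enzyme concentration.

1. Your ATP may be higher than the reference's. Measure Km with your substrate, run at that concentration, and compare Ki values.

2. You may be titrating the enzyme. With such a tight binder, IC50 cannot fall below roughly half the concentration of JAK2 that binds drug. Aim for 1 nM or less, or fit the Morrison equation.

3. The reaction may be running too far. Take a time course and stay in the linear range, below about 10% conversion. ATP-depletion readouts need much more turnover, so ADP detection is preferable.

4. The compound may be weaker than labelled. Make a fresh stock, check whether you have the phosphate salt or free base, and do serial dilutions in DMSO, keeping it at 1% or less in every well.

All four can give clean curves. To separate them on one plate, run your current conditions beside tenfold less ATP, fivefold less enzyme, a 15-minute reaction and fresh compound. If nothing shifts, test tofacitinib as a second reference and check whether the published construct and substrate match yours.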